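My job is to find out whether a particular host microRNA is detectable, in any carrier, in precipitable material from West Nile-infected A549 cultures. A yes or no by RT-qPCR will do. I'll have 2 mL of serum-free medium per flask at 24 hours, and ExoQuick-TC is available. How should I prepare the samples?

Bovine microRNAs would be the obvious concern, but there's no serum.

A mixed pellet does invite mistakes about which component holds a signal, much as protein inside small transport vesicles gets called cytosolic when both share a supernatant. Virions will come down with my vesicles. For a claim about vesicle cargo, I'd first destroy their RNA using 56°C and RNase A.

But any carrier counts here. MicroRNA travelling with virions is a true positive, and targeted PCR has no sequencing depth to lose.

I'll clarify, precipitate normally and lyse the pellet in strong denaturant under our usual containment. Then I'll run RT-qPCR with an extraction spike-in and a medium-only blank, and report detection in precipitable material.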